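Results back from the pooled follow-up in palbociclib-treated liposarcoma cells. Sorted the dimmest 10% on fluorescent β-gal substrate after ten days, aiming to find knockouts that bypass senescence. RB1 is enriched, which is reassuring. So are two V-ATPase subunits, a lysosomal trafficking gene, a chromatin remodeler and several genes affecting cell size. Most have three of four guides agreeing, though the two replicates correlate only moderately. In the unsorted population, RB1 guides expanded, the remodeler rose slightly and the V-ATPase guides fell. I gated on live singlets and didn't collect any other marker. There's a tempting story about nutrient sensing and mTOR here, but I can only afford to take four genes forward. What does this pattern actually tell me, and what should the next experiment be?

Your screen probably mixes true bypass with cells that simply stain poorly. RB1 is dim and expands, as bypass should. V-ATPase guides are dim but depleted, suggesting impaired lysosomes and poor fitness. Trafficking and size genes can also lower the signal without releasing arrest. The remodeler is your best new candidate, and nothing yet implicates mTOR.

I'd run an arrayed validation next:

1. Take the remodeler, the trafficking gene, the most reproducible size gene and one V-ATPase subunit as an artifact check. Use two guides each, confirm knockout, and include RB1 and nontargeting controls. If RB1 counts toward your four, drop the trafficking gene.
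2. Treat for ten days with palbociclib or vehicle, then measure EdU, cell number, β-gal, scatter and LysoTracker. Dim cells that remain EdU-negative have lost the marker without escaping arrest.
3. Wash out the drug and score colonies two weeks later. Growth on drug indicates resistance, whereas better regrowth only after washout suggests reversible quiescence instead of senescence.

Before ordering guides, rank hits in each replicate separately and check whether your dim gate was mostly low-scatter cells. Pursue mTOR, using phospho-S6K and rapamycin, only if a lysosomal or size hit improves regrowth. If none validates, rescreen by sorting on EdU.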